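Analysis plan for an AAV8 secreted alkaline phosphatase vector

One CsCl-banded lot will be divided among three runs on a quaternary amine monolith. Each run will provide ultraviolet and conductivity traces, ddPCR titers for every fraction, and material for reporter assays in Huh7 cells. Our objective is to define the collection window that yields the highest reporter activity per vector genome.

Windows will be defined only from runs containing 10 mM MgCl₂ in both gradient buffers. Without magnesium, full capsids exposing the VP1 N-terminus, which CsCl retains, largely overlap the product and defeat tail trimming. We will not presume that 2 mM resolves them in AAV8.

The late peak will be excluded by elution position. From its genome share f and relative potency r, we will predict the improvement as 1/[1 − f(1 − r)]. Because the expected benefit is small and uncertain, r will be estimated across several matched genome doses.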